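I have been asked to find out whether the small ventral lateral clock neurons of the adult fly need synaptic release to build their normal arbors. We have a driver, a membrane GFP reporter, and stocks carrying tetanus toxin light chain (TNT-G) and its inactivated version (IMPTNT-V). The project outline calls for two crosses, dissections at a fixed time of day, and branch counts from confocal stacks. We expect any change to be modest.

A modest change is just what these two crosses could miss. IMPTNT-V can alter branching slightly and may retain some activity. If it nudges the arbor the same way as TNT-G, the groups could look alike although both have changed.

So I need a third cross, with only the driver and GFP in the same background. I will count dendritic and terminal branch points separately, since opposite changes could cancel. Calling the means R for reporter only, I for inactivated and T for active, I want three differences with confidence intervals. T − R gives me the total change, I − R the control's own effect, and T − I what active toxin adds.

I will read I − R first, and call the control neutral only if its interval excludes any shift I would care about. If I falls between R and T, then T − I may understate the effect.

The evidence for this shift comes from one cell type, so I must measure it in mine. If confocal hours run short, I will drop a region and keep all three genotypes.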